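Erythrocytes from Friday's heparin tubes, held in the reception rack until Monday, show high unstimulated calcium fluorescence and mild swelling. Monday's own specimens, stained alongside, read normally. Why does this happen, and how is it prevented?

The cells have most likely run out of fuel. Heparin tubes contain no added glucose, so a weekend at room temperature depletes ATP. The membrane leaks, the calcium pump slows and calcium accumulates, while sodium and water gain causes the swelling. Monday's normal results clear the staining procedure.

1. Run specimens on the day of collection where possible, and set a Friday cutoff.
2. Have reception refrigerate late arrivals at 4°C, and aim to test within 24 hours.
3. For unavoidable weekend holds, collect into CPDA-1, which supplies glucose and adenine, and refrigerate alongside a healthy control. This can hold the baseline for about three days, but stability varies between labs, so first compare the same donors fresh and stored. Wash, rewarm and equilibrate in buffer containing glucose and calcium before loading.

Recollect Friday's specimens, since restoring glucose may lower the signal without reversing the damage. A "refrigerate on arrival" label helps prevent a repeat.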